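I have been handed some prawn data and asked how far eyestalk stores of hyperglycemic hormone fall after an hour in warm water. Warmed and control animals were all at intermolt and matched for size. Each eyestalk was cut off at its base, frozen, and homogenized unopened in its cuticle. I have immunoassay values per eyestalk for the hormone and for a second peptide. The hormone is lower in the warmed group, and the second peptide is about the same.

Could the missing hormone simply have been left in the animal? That happens when a store sits in a small region that tears away during dissection, and a widely distributed second peptide would barely register the loss. This hormone is concentrated in the tiny sinus gland, so I would worry if anyone had picked the neural tissue out. But these eyestalks were homogenized unopened, so the gland went into every tube. I will calculate depletion as 1 − (warmed mean / control mean) and report it with a confidence interval.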